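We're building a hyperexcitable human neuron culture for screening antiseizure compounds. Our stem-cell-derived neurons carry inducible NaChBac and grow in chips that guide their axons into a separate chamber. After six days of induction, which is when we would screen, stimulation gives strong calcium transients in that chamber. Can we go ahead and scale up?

First check that they fire more. With prolonged channel expression, axons can give convincing calcium transients although spiking has largely stopped. Fly neurons can behave this way, and yours need testing.

On day six, patch cell bodies, inject graded currents and count fast action potentials, leaving out long plateaus. Scale up only if the same current yields more spikes than in equally induced cultures lacking NaChBac. If it yields fewer, change tools.

Without a patch rig, image the soma chamber instead and compare mean ΔF/F, keeping every unresponsive neuron in the average.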